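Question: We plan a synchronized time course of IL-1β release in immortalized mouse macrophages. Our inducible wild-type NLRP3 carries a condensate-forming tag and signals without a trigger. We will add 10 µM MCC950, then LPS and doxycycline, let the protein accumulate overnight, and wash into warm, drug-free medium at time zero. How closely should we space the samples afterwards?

Best answer: Your clock assumes that a drug can keep a protein at rest while a scaffold forces it to assemble. Inhibitors that brace an inactive conformation may fail under those conditions, because assembly itself can work against that conformation.

Your tag probably loosens the closed NACHT state that MCC950 braces. The cells will signal overnight, you will wash away the IL-1β, and any sampling interval will miss the onset.

Clustered, trigger-free fusions like this resist MCC950 even with wild-type sequence and drug added before expression. They still use NACHT, and other NLRP3 inhibitors suppress them, but covalent ones such as oridonin won't suit a washout. Drop the MCC950 hold and count from induction. Pilot hourly samples through about 11 hours, with 1.5–6 µM CY-09 added 30 minutes before LPS and inducer as the inhibited comparison, then tighten the spacing around the first rise.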